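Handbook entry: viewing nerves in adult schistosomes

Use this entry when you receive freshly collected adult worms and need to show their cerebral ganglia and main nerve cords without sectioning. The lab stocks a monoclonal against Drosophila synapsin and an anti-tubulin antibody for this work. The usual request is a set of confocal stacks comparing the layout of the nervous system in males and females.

1. Begin with a few worms. The conditions below work for cercariae and miracidia on qualitative evidence, but they are not established for adults.

2. Allow 2 hours for fixation in 4% formaldehyde, rinse, and follow with 1% SDS in PBS for 20 minutes. Keep both treatments, since their individual contributions are unknown.

3. Withhold Proteinase K from the main sample. A thick worm invites digestion, but in cercariae the enzyme reduces synapsin labeling, apparently by damaging the antibody's binding site.

4. Digest a separate portion (2 µg/mL, 5 minutes) and post-fix it in 4% formaldehyde for 10 minutes. Stain both portions identically, so that you can see whether adults respond as larvae do.

5. Grade ganglia, cords and flame cells individually. Briefly digested cercariae often retain vivid flame cell tubulin with none visible in nerves, so overall brightness can favor the wrong preparation.

6. Adopt whichever treatment best shows the nerves. If they remain weak, test tyramide detection and resist adding enzyme, because a lost epitope can look just like poor penetration.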